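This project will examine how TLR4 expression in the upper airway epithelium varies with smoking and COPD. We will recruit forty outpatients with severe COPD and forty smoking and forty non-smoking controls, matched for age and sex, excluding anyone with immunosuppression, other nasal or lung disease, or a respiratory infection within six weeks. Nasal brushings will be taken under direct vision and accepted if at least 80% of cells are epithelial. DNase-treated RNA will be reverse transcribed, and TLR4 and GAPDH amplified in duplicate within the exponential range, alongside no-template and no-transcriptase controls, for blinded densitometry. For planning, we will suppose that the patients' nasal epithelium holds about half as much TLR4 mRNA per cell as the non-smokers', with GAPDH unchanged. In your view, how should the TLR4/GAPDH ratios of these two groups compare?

The patients' TLR4/GAPDH ratios should average about half those of the non-smokers, with some overlap between individuals. GAPDH is unchanged, and amplification within the exponential range preserves relative starting amounts, so the bands should follow TLR4 mRNA per cell, although densitometry makes the fold change approximate. The epithelial threshold limits the contribution of leukocytes, and forty people per group should be enough to resolve a twofold difference.

Nasal cells might not mirror the lower airways, but that would matter only for a claim about the lung. This project asks about the upper airway and samples it directly, so the design suits its question.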